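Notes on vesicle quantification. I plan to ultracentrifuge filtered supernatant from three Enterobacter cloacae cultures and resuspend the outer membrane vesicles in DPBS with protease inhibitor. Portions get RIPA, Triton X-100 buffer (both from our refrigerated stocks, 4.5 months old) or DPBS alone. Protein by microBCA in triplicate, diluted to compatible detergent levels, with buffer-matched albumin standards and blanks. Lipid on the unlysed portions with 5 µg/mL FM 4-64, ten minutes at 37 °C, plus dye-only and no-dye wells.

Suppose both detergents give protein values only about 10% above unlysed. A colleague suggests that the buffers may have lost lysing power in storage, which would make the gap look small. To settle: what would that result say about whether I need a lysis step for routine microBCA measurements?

I start with what microBCA detects, which is copper reduced by peptide bonds and certain side chains in a strongly alkaline reagent, usually during an hour at 60 °C. Much vesicle protein is already exposed at the membrane, and those conditions should make the vesicles leaky to such small reagents. I would therefore expect even the unlysed portion to report most of its protein.

Still, completely inactive buffers would also give a small gap, so the colleague's suggestion needs weighing. It requires both buffers to have lost most of their detergent action. Triton X-100, deoxycholate and SDS are stable over months in the refrigerator, and they are normally used well above the concentrations needed to disrupt membranes. Added inhibitors can decay, and Triton can slowly form peroxides, but neither removes lysing power, and the matched blanks cover any resulting background. SDS can precipitate in the cold, but that is visible and reverses on warming. Failure of both stocks at 4.5 months is very unlikely. The FM 4-64 readings cannot be affected, since those portions never meet either buffer.

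I also ask whether a shared non-protein signal could be hiding a larger gap. Lipids, residual medium and some inhibitor components can affect BCA colour. To shrink a true 50% gain to 10%, however, background would have to supply about four fifths of the unlysed signal. That is implausible for pelleted, protein-rich vesicles read against matched blanks containing the inhibitor.

I would take the result at face value: lysis adds only about 10%, and I do not need it for routine microBCA measurements of these preparations. I would use DPBS alone consistently, note that values run roughly 9% below detergent-treated ones, and add lysis only when that small difference matters. The age of the buffers gives me no reason to repeat the experiment.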